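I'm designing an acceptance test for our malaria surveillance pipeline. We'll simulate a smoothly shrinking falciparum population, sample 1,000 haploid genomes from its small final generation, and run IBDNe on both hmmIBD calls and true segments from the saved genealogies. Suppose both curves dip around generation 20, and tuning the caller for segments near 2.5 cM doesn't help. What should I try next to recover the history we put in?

Calling error would be most people's suspect, but it cannot explain a dip that also appears with true segments. Notice instead that you are drawing many individuals from a small pool, so some will have the same parents. An estimator that fits every period together can misplace the influence of such pairs. The location of an error is therefore a poor guide to which observations caused it.

The 50/g rule directs you to 2.5 cM, while the siblings in your final generation share much longer stretches. You could reject a good caller for a dip it didn't create.

Segments whose common ancestor lived less than 1.5 generations ago can cause part of that dip, and removing them can greatly reduce it. The evidence is limited and labs disagree, so check it directly. Find those segments in your genealogies, delete them from the true set, and delete calls overlapping them in the same genome pair. Rerun IBDNe on both sets. Improvement in both would implicate relatives, while a remaining gap between them would point to calling error. Don't expect a perfectly smooth curve.

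Hold the minimum at 2 cM, since 4 cM preserves the siblings' segments and damages older estimates. Surveillance samples won't come with genealogies, so also use this simulation to test the unvalidated alternative of pruning by total sharing. Try several thresholds reaching 0.25–0.5, and reject any that inflate recent sizes.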